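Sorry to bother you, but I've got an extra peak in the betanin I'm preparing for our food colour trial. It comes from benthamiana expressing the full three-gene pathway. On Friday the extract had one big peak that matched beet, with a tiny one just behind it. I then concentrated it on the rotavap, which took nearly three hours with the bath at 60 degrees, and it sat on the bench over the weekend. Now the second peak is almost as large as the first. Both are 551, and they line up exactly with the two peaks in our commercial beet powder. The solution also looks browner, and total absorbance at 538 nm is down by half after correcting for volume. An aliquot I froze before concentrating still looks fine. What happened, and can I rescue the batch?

The second peak is almost certainly isobetanin, the C15 epimer of betanin also found in beet powder. Prolonged heating drove epimerisation, while heat and the weekend on the bench caused the browning and colour loss. You can salvage the surviving pigment, but I'd remake the batch for a colour trial.

1. To salvage it, adjust to pH 5, add about 0.1% ascorbic acid and refrigerate overnight in darkness, which may restore some colour. C18 cleanup can reduce the brown material. Both epimers have the same colour, so preparative HPLC is only necessary if you need pure betanin.
2. For the new batch, freeze-dry or evaporate small portions at 30 °C or below, then freeze aliquots immediately.

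Keep your frozen aliquot as the reference, and check the rotavap's vacuum, since a leak would explain the slow evaporation.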